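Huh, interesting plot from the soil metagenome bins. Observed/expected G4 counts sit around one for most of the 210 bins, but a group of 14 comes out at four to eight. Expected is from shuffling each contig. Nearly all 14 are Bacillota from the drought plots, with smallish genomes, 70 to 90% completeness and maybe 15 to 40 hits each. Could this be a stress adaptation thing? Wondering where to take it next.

Possibly, but my first bet is G-rich patches, especially if these Bacillota are low in GC. Patches produce motifs by chance, and shuffling whole contigs smooths them away, inflating the ratio. Also, your numbers imply only about two to ten expected hits per bin, and 14 relatives aren't independent evidence for adaptation.

First, recalculate with 1,000 shuffles within 1-kb windows, preserving dinucleotides and rejoining before scanning. If the excess vanishes, local composition accounts for it, though that doesn't exclude function. The best window size is uncertain, so try 200 bp too, remembering that small windows can absorb real signal. Separately, try swapping synonymous codons within genes and preserving dinucleotides elsewhere, since ordinary coding patterns can create G-runs. Then inspect the hits. Clustering in one repeat family or on contigs with odd GC or coverage would suggest repeats, mobile elements or misbinning.

If the excess survives, dereplicate at 95% ANI, classify with GTDB-Tk and compare with close relatives of similar GC from control plots or public genomes. Equal enrichment in those points to ancestry. Repeatedly higher enrichment in drought lineages, especially near the same genes, would justify testing a few motifs by circular dichroism.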